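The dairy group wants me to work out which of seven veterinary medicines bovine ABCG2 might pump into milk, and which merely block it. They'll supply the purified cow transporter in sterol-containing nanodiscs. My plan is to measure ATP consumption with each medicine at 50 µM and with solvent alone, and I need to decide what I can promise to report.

I can't promise that slower hydrolysis means a medicine isn't pumped. Human ABCG2 carries topotecan, yet 50 µM slows it in brain lipid nanodiscs containing cholesteryl hemisuccinate and stimulates it in liposomes. Whether the cow protein follows suit is something to check.

For every decrease, I'll repeat the measurement in bovine ABCG2 liposomes with their own solvent baseline, then test whether ATP drives that medicine into them. Finding no uptake won't clear it, particularly before I've validated the assay. Anything that ATP drives inside, I'll flag for milk testing.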